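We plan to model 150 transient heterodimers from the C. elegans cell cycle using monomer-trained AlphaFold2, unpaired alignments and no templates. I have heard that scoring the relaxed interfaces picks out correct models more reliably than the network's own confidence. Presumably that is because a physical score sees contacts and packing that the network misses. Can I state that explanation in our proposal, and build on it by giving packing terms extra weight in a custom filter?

You can state the effect, but offer packing only as a possible explanation, and don't base a custom filter on it.

Across pooled transient heterodimers modelled your way, interface energy after constrained relaxation distinguishes medium- or high-accuracy models from incorrect ones better than pTM or interface pLDDT. Those two are roughly equivalent. The cause of the gap is unproven. Energy may describe contacts and packing better, but it may also partly reflect differences in interface size between complexes. Interface area alone discriminates well, though less well than energy. Upweighting packing would therefore commit you to an explanation that could be wrong. Results also differ between labs, so your proposal should include a check.

Begin by passing each model through FastRelax. Restrain both backbone and side chains to the predicted coordinates, and leave constraint ramping off. Include the input side chains, extra rotamers with -ex1 and -ex2, hydrogen optimisation and His/Asn/Gln flips.

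Next, run InterfaceAnalyzer with the unmodified REF15 weights, and order the models from most to least negative cross-interface binding energy.

Then predict about 20–30 similar complexes of known structure with your own pipeline, process them identically and grade them by CAPRI criteria. Calculate ROC AUCs for energy, interface area, interface pLDDT and pTM, with intervals from bootstrapping by complex. Including area tells you whether a plain size measure would serve, although it won't settle the mechanism. Use the same set to test a cutoff, starting with acceptance at −16 Rosetta units or below.

For the proposal, you could write, "We will filter models by relaxed interface energy, which may capture packing or partly reflect interface size. Because its advantage over confidence varies between laboratories, we will verify it on solved complexes."

Drop the custom weights, and use standard Rosetta energy unless your comparison shows a simpler score clearly performing as well.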